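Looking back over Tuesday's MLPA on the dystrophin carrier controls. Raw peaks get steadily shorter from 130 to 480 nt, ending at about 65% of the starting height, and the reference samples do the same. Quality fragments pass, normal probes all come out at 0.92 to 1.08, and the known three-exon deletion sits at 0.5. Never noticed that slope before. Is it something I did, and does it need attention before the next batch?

No, you haven't done anything wrong, and it doesn't need fixing. A gentle decline in peak height with length is normal in MLPA, because longer fragments amplify and inject into the capillary a little less efficiently. Retaining about 65% at the long end is comfortably acceptable.

What matters is that your samples and references slope alike, so the effect cancels during normalisation, and Coffalyser also corrects for it. Passing quality fragments, normal probes at 0.92 to 1.08 and the known deletion at 0.5 all say the run worked. The slope was probably there in earlier runs too, which you can see by opening an old raw trace.

Run the next batch the same way, with at least three references extracted by the same method as the test samples, and keep that deletion control in. Save Tuesday's trace as a baseline.

It would only deserve attention if the long peaks fell to around a third of the short ones, samples sloped differently from references, or the final ratios began to drift with probe length. In that case, look at the size standard first. If it also fades, suspect the electrophoresis and reinject with fresh formamide, buffer or polymer. If it looks normal, check for evaporation during hybridisation or contaminants in the DNA.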